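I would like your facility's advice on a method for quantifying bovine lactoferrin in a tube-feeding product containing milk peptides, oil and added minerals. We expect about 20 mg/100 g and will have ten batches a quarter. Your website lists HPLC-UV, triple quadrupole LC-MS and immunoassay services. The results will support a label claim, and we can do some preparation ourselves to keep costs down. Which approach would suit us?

We recommend triple quadrupole LC-MS after tryptic digestion, with isotope-labelled peptide standards. It should comfortably measure 20 mg/100 g, including lactoferrin denatured by sterilisation, which immunoassays can miss.

Your milk peptides may contain lactoferrin fragments that inflate the result, so first send us the product made without added lactoferrin, your lactoferrin ingredient and three finished batches. These let us check background, recovery and precision before you rely on the claim.

If the claim specifies intact or native lactoferrin, choose heparin clean-up with HPLC-UV instead. It is usually cheaper, but peptides and minerals can reduce recovery. Repeated extraction may help, as may a pH 6 buffer with urea, salt, EDTA and detergent. Recovery varies between laboratories, so have us confirm it with spikes in your product.

To save money, submit each quarter's ten batches together, as well-mixed, frozen 50 g portions, and leave extraction to us, since defatting can lose lactoferrin. Include end-of-shelf-life samples, as the claim must hold then too.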